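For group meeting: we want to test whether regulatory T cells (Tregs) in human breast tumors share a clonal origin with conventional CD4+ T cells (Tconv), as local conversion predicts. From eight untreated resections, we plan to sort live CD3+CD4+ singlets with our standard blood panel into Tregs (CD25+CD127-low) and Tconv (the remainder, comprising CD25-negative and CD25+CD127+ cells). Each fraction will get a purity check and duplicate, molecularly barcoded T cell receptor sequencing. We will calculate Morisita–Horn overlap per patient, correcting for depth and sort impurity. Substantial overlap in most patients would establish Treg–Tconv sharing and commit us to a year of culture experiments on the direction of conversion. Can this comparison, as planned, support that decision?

Your duplicates and molecular barcodes address sampling noise and amplification bias, and comparing within patients avoids differences in repertoire between people. Overlap won't show direction, but you are leaving that to the cultures. What matters is whether a shared sequence really comes from two cell types.

In blood, CD25+CD127-low is a reasonable proxy for Tregs. In a tumor, conventional cells responding to antigen also raise CD25 and lower CD127. A single conventional clone could therefore put its recently activated members in your Treg gate and its other members in your Tconv gate, without any conversion. Tregs that have lost CD25 could produce the reverse error.

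Would that be large enough to matter? Morisita–Horn is dominated by abundant clones, and antigen-responsive clones are the ones likely to be expanded. Suppose a fifth of your Treg gate were conventional cells mirroring the Tconv repertoire. With similar clonality in the two lineages, you would get an overlap of about 0.24 despite no true sharing. That fraction is only illustrative, but the same mechanism could operate in all eight patients.

Your impurity correction wouldn't remove it, because these cells really are inside the gate. They would pass a 99% purity check using the same markers and reproduce in both sequencing replicates. Adding FOXP3 staining would help only partly, since activated human Tconv can express it too.

So the comparison as planned cannot justify the year of cultures. I would keep the sort as enrichment and switch to paired single-cell RNA and receptor sequencing, counting a clone as shared only when it contains both convincing conventional cells and cells with a broad Treg program, distinguishable from activation alone. Commit to the conversion experiments if substantial sharing survives that test in most patients.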